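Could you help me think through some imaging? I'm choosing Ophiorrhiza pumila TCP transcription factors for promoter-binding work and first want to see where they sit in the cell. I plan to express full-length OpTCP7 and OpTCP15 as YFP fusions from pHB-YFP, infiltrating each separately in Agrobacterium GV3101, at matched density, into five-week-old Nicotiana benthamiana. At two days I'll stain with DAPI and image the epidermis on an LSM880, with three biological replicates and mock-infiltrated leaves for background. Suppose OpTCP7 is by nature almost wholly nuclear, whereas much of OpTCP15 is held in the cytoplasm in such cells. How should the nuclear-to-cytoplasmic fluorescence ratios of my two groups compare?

A YFP fusion goes where the targeting signals and binding partners of the attached protein take it. The tag could make both of your fusions look exclusively nuclear only if it had a nuclear targeting or retention signal of its own, and ordinary YFP has neither. At about 27 kDa, free YFP diffuses through nuclear pores and appears in both nucleus and cytoplasm. Adding a full-length TCP brings it to roughly 55 to 75 kDa, which slows that passive movement and leaves the TCP to set the distribution. Both constructs also carry the same tag, so differences between them reflect the attached proteins.

OpTCP7–YFP should therefore give a clearly higher nuclear-to-cytoplasmic ratio than OpTCP15–YFP. For OpTCP7, expect bright nuclei coinciding with DAPI and cytoplasm close to the mock background, giving a ratio well above one. For OpTCP15, expect a lower ratio, probably with some nuclear signal alongside obvious cytoplasmic fluorescence. Because the vacuole fills most of an epidermal cell, that will appear as a thin rim following the cell outline, with strands crossing the interior. Its ratio need not fall below one, since a modest share of the protein can look bright within a small nucleus.

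Measure background-subtracted mean intensities at identical, unsaturated settings, placing cytoplasmic regions on the rim or strands, and average the cells within each biological replicate before comparing the groups.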